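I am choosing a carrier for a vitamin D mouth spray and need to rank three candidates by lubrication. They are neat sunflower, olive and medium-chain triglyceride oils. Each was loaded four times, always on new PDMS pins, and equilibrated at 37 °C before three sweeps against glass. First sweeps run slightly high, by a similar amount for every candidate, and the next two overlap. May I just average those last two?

A quick average of everything would overstate friction by including the bedding-in of your new pins. First sweeps deserve keeping when shear and warmth alter the sample, as in starch-thickened emulsions, where discarding them can conceal product differences. Your candidates are neat oils, with no droplets or thickener network to break down, and their shared initial drop fits surface conditioning.

Go ahead and discard sweep 1. Average sweeps 2 and 3 within each loading, then compare the oils at each speed using the mean and standard deviation across four loadings.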